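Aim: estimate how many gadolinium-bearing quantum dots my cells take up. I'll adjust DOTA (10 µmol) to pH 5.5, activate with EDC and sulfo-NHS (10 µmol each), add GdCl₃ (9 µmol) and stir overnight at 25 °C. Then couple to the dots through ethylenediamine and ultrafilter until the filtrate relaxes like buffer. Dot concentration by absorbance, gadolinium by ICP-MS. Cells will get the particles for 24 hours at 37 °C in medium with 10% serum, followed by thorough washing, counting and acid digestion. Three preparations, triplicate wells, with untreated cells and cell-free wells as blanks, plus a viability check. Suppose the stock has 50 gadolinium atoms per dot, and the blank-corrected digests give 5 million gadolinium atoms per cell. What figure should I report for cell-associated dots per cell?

Dividing gadolinium per cell by gadolinium per dot is valid provided the metal and the dots reach the cells together. The chemistry is borrowed from soluble chelates and protein conjugates, where it relies on an inert complex and on unchelated metal being removable.

The first question is whether using one DOTA arm for coupling lets zinc displace gadolinium. Conversion to a monoamide lowers thermodynamic stability, but the macrocycle remains intact and the amide oxygen still coordinates. Such complexes dissociate extremely slowly near neutral pH. A material error would require tens of percent to escape, whereas the likely loss over 24 hours is roughly a percent or less. Metal released after uptake would also still be counted by ICP-MS as long as it stayed in the cell.

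The second question is particular to nanoparticles, whose surfaces can retain unchelated gadolinium even when the filtrate is clean. That metal could detach in medium and travel independently. Here, however, DOTA is in excess and has a night to bind gadolinium before meeting the dots. Provided the pH stays near 5.5 as complexation releases protons, the unchelated fraction should be small. It would have to represent a substantial share of the 50 atoms, or be taken up very preferentially, to alter the estimate much. Comparing the ratio of gadolinium to a core element in the stock and digests would confirm this within the same ICP-MS run.

The calculation is therefore 5 million divided by 50, and the figure to report is about 100,000 cell-associated dots per cell after 24 hours, with the spread across the three preparations, each converted using its own loading ratio. This is a population average that includes both internalised and firmly surface-bound particles.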